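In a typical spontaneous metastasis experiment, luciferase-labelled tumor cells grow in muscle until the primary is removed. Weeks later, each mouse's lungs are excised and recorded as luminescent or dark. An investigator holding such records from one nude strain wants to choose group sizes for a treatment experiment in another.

A lung glows only if it contains metastases and they are large enough to detect. Thus the luminescent fraction is f = p × s, where p is incidence and s is sensitivity. A host that keeps deposits small can push s toward zero while p stays unchanged. The difference between arms then vanishes, however many mice are used. Therefore, section every lung and base scoring and power on histological incidence. Findings vary across laboratories, so check s in about ten untreated new hosts, as the share of histology-positive lungs that glow.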